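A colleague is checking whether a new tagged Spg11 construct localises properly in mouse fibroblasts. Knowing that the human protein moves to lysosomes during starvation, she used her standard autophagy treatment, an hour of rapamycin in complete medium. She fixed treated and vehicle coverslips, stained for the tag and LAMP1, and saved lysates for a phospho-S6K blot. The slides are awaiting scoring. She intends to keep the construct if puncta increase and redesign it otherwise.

This rule could discard a working construct. Starvation releases mTORC1 from lysosomes, but rapamycin and Torin1 can hold it there. In HeLa cells, an hour with either drug lowers lysosomal AP-5/SPG11/SPG15 below the fed level, while starvation raises it. Fewer puncta could therefore be normal behaviour, and her blot cannot tell the two states apart.

She should judge the construct by an hour of starvation, running vehicle, 200 ng/ml rapamycin and 250 nM Torin1 alongside it. An added mTOR stain will show whether the kinase disperses in starved cells and stays on lysosomes with the drugs. To see losses from a faint baseline, she should amplify the tag signal and establish the floor with an hour of 100 nM wortmannin, since recruitment needs PI3P.

She should then count puncta in every cell at one threshold and divide each treatment mean by its replicate's vehicle mean. Wherever mTOR is trapped, the working prediction is a ratio below one. Mouse fibroblasts may differ from HeLa cells, and exclusion by mTORC1 remains a hypothesis.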